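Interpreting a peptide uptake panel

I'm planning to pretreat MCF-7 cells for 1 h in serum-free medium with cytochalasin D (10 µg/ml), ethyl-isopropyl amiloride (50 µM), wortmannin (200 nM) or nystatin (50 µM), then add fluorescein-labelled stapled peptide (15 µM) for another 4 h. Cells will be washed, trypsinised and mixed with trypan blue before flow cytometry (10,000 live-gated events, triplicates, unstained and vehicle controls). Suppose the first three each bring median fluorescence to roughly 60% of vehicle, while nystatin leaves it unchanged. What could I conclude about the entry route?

Cytochalasin D disrupts actin, EIPA inhibits the Na+/H+ exchange that supports membrane ruffling, and wortmannin blocks the PI3K activity needed to close macropinosomes. None is fully selective, but macropinocytosis needs all three processes. Nystatin binds cholesterol, so its lack of effect gives no support to a caveolar or raft route. Trypsin and trypan blue remove or quench surface peptide, so the signal is mainly internal.

Could five hours with these drugs simply be killing the cells? These are ordinary working concentrations, and MCF-7 cells generally tolerate them for that long, although cytochalasin D will round them up. You are also measuring median fluorescence per live cell, so losing cells would not in itself lower the reading. To explain the result, three different drugs would each have to injure much of the population enough to cut uptake by 40% while leaving those cells dye-excluding and inside the live gate. That is much less likely than inhibition of the pathway they share.

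The remaining 60% could reflect incomplete inhibition or another route, such as clathrin-mediated uptake, which this panel does not test directly. The three reductions cannot be added together, because they probably affect the same fraction.

You could conclude that a substantial share of the peptide, roughly 40% and possibly more, enters by an actin- and PI3K-dependent route consistent with macropinocytosis, with no detectable contribution from nystatin-sensitive uptake.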